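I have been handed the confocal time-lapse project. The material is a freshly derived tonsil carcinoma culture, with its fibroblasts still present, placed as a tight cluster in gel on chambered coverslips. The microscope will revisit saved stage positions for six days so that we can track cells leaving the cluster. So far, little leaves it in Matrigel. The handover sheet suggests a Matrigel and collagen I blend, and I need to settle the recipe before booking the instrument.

My saved positions are only useful if the gel stays put. Given collagen, those clustered fibroblasts could drag it inward and ruin it by about day five, and I would be tracking gel movement as migration. I will therefore cast 4 mg/mL Matrigel with nothing added. To draw cells out, I will feed half complete Endothelial Cell Growth Medium 2 and half fibroblast-conditioned medium. Support for this is slim and comes from multiwell plates, so I will watch an untreated chamber for six days, checking for invasion and retraction, before I book.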